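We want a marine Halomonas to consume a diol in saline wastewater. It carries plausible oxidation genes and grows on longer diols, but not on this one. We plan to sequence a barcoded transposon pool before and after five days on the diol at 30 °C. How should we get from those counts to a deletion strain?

Bear in mind that you'll be measuring shares of a population in which almost nobody can reproduce. Whatever grows slightly takes over, and with one lesion per cell, no pair is ever tested.

Your biggest score may thus belong to a poor diol consumer, while a repressor that probably blocks another step sits far down the list. Evidence for this comes from just one pair elsewhere, so test it in Halomonas.

Plan for the possibility that two repressors must go, including one whose removal alone achieves nothing. Add the longer diols and an ordinary carbon source to the screen. Among regulators above 1 in fitness and 4 in t-score on your target, seek one enriched on related diols but not the control, next to a suitable catabolic operon. Delete it and the winner in frame, separately and together, in one round. Compare replicated growth with the parent's on each diol, then measure depletion in the wastewater.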